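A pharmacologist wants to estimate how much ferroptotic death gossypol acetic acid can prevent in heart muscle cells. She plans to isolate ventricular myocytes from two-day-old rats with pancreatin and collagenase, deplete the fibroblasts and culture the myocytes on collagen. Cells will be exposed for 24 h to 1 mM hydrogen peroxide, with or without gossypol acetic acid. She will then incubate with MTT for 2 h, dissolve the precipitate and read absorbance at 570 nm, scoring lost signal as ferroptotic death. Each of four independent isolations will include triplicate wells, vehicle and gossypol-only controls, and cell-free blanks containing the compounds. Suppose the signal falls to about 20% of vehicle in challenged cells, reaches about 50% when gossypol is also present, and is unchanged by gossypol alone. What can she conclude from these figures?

Let's start with what we measure. MTT reports the reducing activity left in a well, however the rest was lost. Peroxide removes 80 points and gossypol restores 30, so we recover about 38% of the loss.

Could gossypol make that formazan itself? We would see it in the blanks or gossypol-only wells, so we can set that aside.

Can we call the 80 points ferroptosis? We would need nearly all the injury to run through iron-dependent lipid peroxidation. But 1 mM peroxide also damages DNA and mitochondria, depletes NAD and ATP, and causes apoptosis and necrosis. At this dose those routes could easily dominate, and injured survivors may also reduce less MTT. A polyphenol such as gossypol could blunt that general oxidative injury, so even the rescued portion need not be ferroptotic. None of our controls separates these routes.

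She can conclude that gossypol partly preserves metabolic viability after peroxide, but she cannot say it prevents 38% of ferroptotic death. To estimate that, we would challenge with RSL3 or erastin, confirm rescue by ferrostatin-1 and deferoxamine, and test gossypol against that loss using a direct death stain and a lipid oxidation readout. Adding ferrostatin-1 to the peroxide experiment would show how much of that injury is plausibly ferroptotic.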